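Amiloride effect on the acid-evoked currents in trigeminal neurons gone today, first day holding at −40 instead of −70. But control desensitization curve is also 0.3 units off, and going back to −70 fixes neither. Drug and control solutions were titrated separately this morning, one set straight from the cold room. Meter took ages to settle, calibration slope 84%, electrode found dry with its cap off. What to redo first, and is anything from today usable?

Redo the pH measurements first, since a bad electrode and cold titration could explain both results. Borrow a good electrode, or soak yours overnight in storage solution and replace it unless fresh buffers give a slope of about 95 to 102%.

Before discarding today's solutions, measure them at recording temperature. Then remake them at that temperature, splitting each into control and amiloride portions and rechecking pH. Repeat at −70, then −40, where block may be somewhat weaker. If amiloride still fails, make fresh stock and check its perfusion line.

Exclude today's drug comparisons and midpoints from the final data, though remeasured pH values may make them a rough guide. Passive properties and voltage-gated currents are usable if the ordinary bath checks out.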